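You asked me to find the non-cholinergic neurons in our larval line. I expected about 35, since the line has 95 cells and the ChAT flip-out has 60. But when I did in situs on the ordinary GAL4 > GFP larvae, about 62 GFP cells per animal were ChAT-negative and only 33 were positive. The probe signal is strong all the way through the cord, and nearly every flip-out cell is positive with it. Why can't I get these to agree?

Most likely, your flip-out labels cholinergic cells that aren't among the 95, so the subtraction doesn't hold. If GAL4 drives FLP and ChAT drives the reporter, any cholinergic neuron that expressed GAL4 earlier in development stays labelled, whereas ordinary GFP shows only recent expression. Your 60 would then be 33 current members of the line plus about 27 former ones.

Your controls argue against the other obvious explanations. Strong signal throughout the cord makes poor probe penetration unlikely, and cells that had expressed ChAT only transiently would now be probe-negative. I'd therefore use about 62 as your non-cholinergic count, since you measured it directly.

The main alternative is that the flip-out reporter is more sensitive and reveals weak GAL4 cells that ordinary GFP misses, in which case the line has more than 95 cells and needs recounting with a stronger reporter. Less likely, the FLP or stop cassette leaks and needs replacing.

Check the genotype first to see which driver controls FLP. Then add a UAS-driven nuclear red reporter to the flip-out and count six to ten cords at the same larval stage, alongside siblings lacking GAL4. I'd expect about 33 double-labelled cells and 27 with only the flip-out label. Labelling without GAL4 means leak. If a strong reporter such as 20xUAS-6xGFP reveals the extra cells in the plain line, it was sensitivity. If neither happens, earlier expression is the likely answer, and G-TRACE can confirm it. Should you need a flip-out restricted to current expression, use tub-GAL80ts with conventional GAL4, rearing at 18°C and shifting to 29 to 30°C for the last day or two.

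You can get on with identifying the non-cholinergic cells now, because they are the ChAT-negative GFP cells in your existing stacks. Probe next for Gad1 and VGlut, and check Elav or Repo before calling all 62 neurons. Look for axons leaving through the nerves too, since larval motor neurons are glutamatergic and could account for a good share.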